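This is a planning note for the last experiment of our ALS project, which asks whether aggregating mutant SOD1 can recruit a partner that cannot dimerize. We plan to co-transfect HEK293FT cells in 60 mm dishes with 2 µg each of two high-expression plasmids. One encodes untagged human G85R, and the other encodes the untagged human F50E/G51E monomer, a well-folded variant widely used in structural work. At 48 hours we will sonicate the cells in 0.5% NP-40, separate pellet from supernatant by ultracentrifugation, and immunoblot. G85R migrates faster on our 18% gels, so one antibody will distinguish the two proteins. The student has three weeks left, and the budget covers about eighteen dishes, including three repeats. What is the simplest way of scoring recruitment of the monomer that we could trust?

The obvious score is the appearance of monomer in the pellet when G85R is present. That indicates recruitment only if the monomer would otherwise have stayed soluble.

Confusing the two proteins is unlikely, since the gel resolves G85R. Endogenous human SOD1 may run near the monomer, but should contribute little to the pellet at these expression levels. Soluble protein trapped in the pellet should largely be removed by resuspending and spinning again.

The harder question is whether F50E/G51E aggregates unaided. Being well folded as a purified protein does not establish solubility in these cells. Strong overexpression can outrun copper loading and disulfide formation, and losing the dimer interface removes further stabilization. The monomer might therefore pellet by itself, and co-transfected dishes alone would make that look like recruitment. Co-transfection also raises the total SOD1 load, which could increase insolubility without any specific effect of G85R.

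Both possibilities can be tested within budget. The central comparison is 2 µg of monomer plasmid with 2 µg of either G85R, empty vector or additional monomer plasmid. G85R with empty vector confirms aggregation and shows whether any signal lies at the monomer's position. Wild type with empty vector provides a soluble benchmark, and empty vector alone gives the endogenous background. Six conditions in three independent transfections use 6 × 3 = 18 dishes.

The score to use is the monomer's insoluble fraction, pellet divided by pellet plus supernatant, measured from washed pellets and unsaturated bands and corrected for the proportion of each fraction loaded. Recruitment is supported if G85R raises this above both monomer-only conditions in every repeat, without higher monomer expression explaining the rise. Even then, the result shows induced insolubility rather than proving a shared aggregate.

Confidence in this comparison is high, but appreciable pelleting of the monomer alone is a real possibility. The one precaution is to blot the first complete repeat in week one. If the monomer already pellets heavily, the remaining dishes should be harvested at about 24 hours, and a persistently high background reported as inconclusive.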